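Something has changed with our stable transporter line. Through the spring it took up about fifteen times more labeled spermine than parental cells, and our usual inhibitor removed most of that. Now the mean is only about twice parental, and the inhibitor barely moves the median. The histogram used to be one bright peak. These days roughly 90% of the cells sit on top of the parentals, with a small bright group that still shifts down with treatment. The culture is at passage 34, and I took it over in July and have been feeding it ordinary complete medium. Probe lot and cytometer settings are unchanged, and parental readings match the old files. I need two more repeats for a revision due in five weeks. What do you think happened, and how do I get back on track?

Most likely the selection antibiotic was dropped at the July handover, and cells that lost or silenced the transgene have taken over. The bright 10% still respond to inhibitor, so the assay works, but the median now reflects the negative cells.

1. Thaw the earliest good vial today. Confirm the antibiotic and maintenance dose from the old records, and add it once the cells recover, usually after 24 to 48 hours.
2. As a backup, freeze some current cells and put the rest under selection, alongside parentals to confirm that the drug kills. Expect heavy losses. If dim cells survive while parentals die, they have probably kept resistance but stopped expressing the transporter.
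3. Book a sorter slot now. If there's no good vial and reselection fails, collect the bright cells after a short probe incubation and expand them under selection.
4. In about two weeks, check for a single bright peak, roughly fifteenfold uptake and the usual inhibition. Confirm transporter expression and test for mycoplasma too.
5. Run your repeats in weeks three and four, leaving week five spare. Plate both lines without selection antibiotic for the assay, unless the spring protocol differed.

Use the thawed stock for the revision if possible, since it best matches your earlier repeats. Freeze several vials as it expands, and add the antibiotic to the written feeding instructions.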